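Reserpine is used to reveal whether bacteria resist an antibiotic by pumping it out: block the pumps, and sensitivity should return. Yet the dose customary for related species slows Mycoplasma hyopneumoniae by itself. Poor growth then resembles restored sensitivity, and pumping may be inferred where there is none.

Neuroscientists use viral vectors to make one nerve pathway produce a protein, then look for its spread. At doses that kill the pathway, dying terminals possibly release vector, letting downstream neurons make the protein themselves. In both methods, an exposure that harms the living test system can imitate the effect being sought.

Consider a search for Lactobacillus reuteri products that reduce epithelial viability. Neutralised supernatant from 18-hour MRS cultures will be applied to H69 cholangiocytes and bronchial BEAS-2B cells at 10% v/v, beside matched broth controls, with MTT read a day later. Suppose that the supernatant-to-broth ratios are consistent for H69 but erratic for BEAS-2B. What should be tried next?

One dose is again being asked to suit different cells, and the less tolerant may be too injured to report anything specific. MRS corresponds to the reserpine or the toxic vector, and BEAS-2B to the stunted bacteria or dying pathway. Plain broth can halve its signal at about 3%, against roughly 30% for H69. At 10%, the raw loss exaggerates bacterial toxicity, and the ratio divides one remnant by another. Unlike leaking vector, this damage is easy to see in a control, but the control cannot undo it.

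The next step is to lower the dose. Mix 80 µL of pH-matched, uninoculated broth with 1,920 µL of cell medium to make 4%, then transfer 1 mL into 1 mL repeatedly down to 0.0625%. Dilute supernatant identically. Take as the ceiling the highest broth dose leaving about 90% of the untreated signal, possibly under 1% for BEAS-2B, and repeat the comparison with both lines at or below it.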